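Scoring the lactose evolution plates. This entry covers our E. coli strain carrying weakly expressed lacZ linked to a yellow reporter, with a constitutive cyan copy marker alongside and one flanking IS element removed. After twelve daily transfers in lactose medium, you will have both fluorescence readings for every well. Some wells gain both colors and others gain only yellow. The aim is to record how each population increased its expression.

1. Treat yellow-only wells as unresolved. Duplications still form without the IS element and can exclude cyan, which is unselected.
2. Pick bright and ancestral-looking colonies, limiting growth without lactose, because arrays collapse.
3. Count lacZ itself by qPCR against a distant single-copy gene, since cyan cannot establish its dosage. At near 100% efficiency, copies equal 2^(ancestor ΔCt − clone ΔCt), with ΔCt being lacZ Ct minus reference Ct. Values above the ancestral replicate range indicate amplification.
4. Sequence those clones' promoters, because both changes can coexist. Leave clones showing neither unassigned.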